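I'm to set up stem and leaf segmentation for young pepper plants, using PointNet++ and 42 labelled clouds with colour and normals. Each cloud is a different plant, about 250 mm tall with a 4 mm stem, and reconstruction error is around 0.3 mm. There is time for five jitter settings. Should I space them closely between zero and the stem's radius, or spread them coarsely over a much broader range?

Leakage between training and validation is the first thing anyone would ask about, but with one cloud per plant, no individual can land on both sides. What bothers me is that the first option lets physical plausibility set the limits of a search whose purpose is to curb overfitting.

With so few examples, a network can succeed in training by remembering where things are. Noise probably has to spoil that shortcut before the network will lean on anything else, and nothing says that the required amount will look realistic.

Here the stem's radius is 0.8% of plant height, so all five close settings would leave each plant's layout intact. I could get five tied scores and wrongly write jitter off. Blurring the stem needn't erase its identity, since its points keep their colours and normals.

In young tomato, jitter up to 1% of height does almost nothing, while 4-11%, which wrecks organ shapes, can add roughly 15 points of stem F1. The evidence is thin, and for pepper this is only a suspicion, but only the broad search can test it.

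I'll take that one, with σ = 0, 0.02, 0.04, 0.08 and 0.12 on plants scaled to unit height. Normals get computed beforehand. Each training load gets new, unclipped Gaussian noise on the coordinates alone, and evaluation clouds stay clean. I'll average stem F1 over several seeds, since the class average could hide the change. If pepper behaves like tomato, scores should rise and then level off. I'll choose within that plateau, or ask for time to go higher if they are still climbing at 0.12.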